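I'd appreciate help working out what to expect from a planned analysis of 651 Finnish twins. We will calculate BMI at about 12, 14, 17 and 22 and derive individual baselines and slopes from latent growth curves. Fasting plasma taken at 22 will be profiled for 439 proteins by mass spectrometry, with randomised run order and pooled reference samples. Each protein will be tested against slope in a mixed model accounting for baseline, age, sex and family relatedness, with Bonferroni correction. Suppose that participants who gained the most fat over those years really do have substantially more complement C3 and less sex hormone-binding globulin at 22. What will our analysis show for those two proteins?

A latent growth curve summarises each person's four BMI values as a starting level and a rate of change. Everyone's BMI is expected to rise through adolescence, so your test depends on who rises faster than others of the same sex and baseline.

Dividing by height squared does not fully remove body size during puberty, and BMI includes muscle as well as fat. For that to change your result, differences in slope would have to reflect mainly height, maturation or lean mass. These contribute, particularly at 12 and 14, but height is nearly final by 17, and large differences in BMI gain over the decade mostly reflect fat. Adjusting for sex and baseline absorbs some of the remaining variation. The imperfect index should weaken the associations modestly, without erasing or reversing them.

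Your Bonferroni threshold is 0.05/439, or about 0.00011. Allowing for relatedness, 651 twins give good power for partial correlations of roughly 0.2 to 0.25 and above, which substantial differences should exceed. C3 is abundant in plasma, sex hormone-binding globulin is routinely measurable by mass spectrometry, and randomised run order keeps drift from tracking slope.

Expect a positive coefficient for C3 and a negative coefficient for sex hormone-binding globulin, both likely to survive correction. Participants whose BMI climbed fastest will have more C3 and less sex hormone-binding globulin at 22 than others who started at the same BMI.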